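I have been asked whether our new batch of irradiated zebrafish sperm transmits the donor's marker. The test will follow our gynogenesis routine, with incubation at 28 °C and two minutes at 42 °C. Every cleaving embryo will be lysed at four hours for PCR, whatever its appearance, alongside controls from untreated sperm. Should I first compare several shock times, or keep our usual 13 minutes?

I would be inheriting a setting known to be effective, without knowing how gentle it is. That can cost a lot when tolerance changes from stage to stage. In this procedure, good doubling doesn't imply good health: embryos cope best near 18 minutes, in an unexplained two-minute gap between pronuclear fusion and prophase. At 13 minutes, many of mine may well be injured.

Could that change my answer? It would have to alter the marker's presence or decide which embryos get tested. Heat can't supply a paternal allele, and I am collecting regardless of appearance, before later deaths can thin the sample. So I will keep 13 minutes, lyse at four hours, and report how many embryos carry the marker.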